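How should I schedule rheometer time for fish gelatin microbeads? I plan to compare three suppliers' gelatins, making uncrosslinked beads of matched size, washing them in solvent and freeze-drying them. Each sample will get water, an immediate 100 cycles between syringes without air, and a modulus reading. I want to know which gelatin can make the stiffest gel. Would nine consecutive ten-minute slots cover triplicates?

Those slots assume that every powder is ready for shear as soon as water reaches it. Drying can alter the speed of rewetting, so a quick test may rank materials by water uptake when you meant to rank their strength. Replication would only repeat that bias.

Porcine gelatin beads dried under high vacuum hydrate and stiffen more slowly than air-dried ones, probably because they are sheared before they can adhere. Whether freeze-dried fish gelatin does so is untested, but if it does, you could reject your best supplier.

Book a pilot session first. Time the absorption of a 20 µL droplet on each powder, taking about one second as the porcine reference. For each supplier, compare three samples mixed immediately with three rested in water for 60 minutes, at equal cycles and trapped air. Keep both sets cool enough that the fish gelatin does not melt. If resting raises stiffness, build staggered one-hour soaks into the main schedule. If you ultimately need instant mixing, try the porcine drying conditions of 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, then repeat both checks.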